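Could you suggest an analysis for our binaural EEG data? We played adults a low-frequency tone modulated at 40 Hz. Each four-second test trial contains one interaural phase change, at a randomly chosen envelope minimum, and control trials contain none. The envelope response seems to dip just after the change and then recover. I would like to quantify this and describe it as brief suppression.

Your reading is reasonable. Trouble arises when switches repeat periodically, because a harmonic of the switching response then shares the envelope frequency and may inflate it. That would favor modulation near 80 Hz. Your trials contain just one change, so there is no such harmonic series, and brief suppression is expected.

Stay at 40 Hz. Align trials to the change, align controls to matching envelope minima, and average the waveforms. Extract 40 Hz amplitude over time, then compare the change from baseline between conditions with a paired test in an independently chosen window.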